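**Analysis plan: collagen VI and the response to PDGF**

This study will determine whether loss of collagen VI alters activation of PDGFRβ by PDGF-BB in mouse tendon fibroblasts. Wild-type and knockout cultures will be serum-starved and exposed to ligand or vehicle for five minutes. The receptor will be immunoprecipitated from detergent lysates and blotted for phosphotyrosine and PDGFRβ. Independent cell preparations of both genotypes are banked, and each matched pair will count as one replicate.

**Rationale.** Added ligand reaches only receptors on the plasma membrane, but precipitation also recovers those inside. Matrix loss can change this distribution even when total receptor is constant. A smaller surface pool could therefore cancel stronger activation in the phospho/total ratio, so every replicate will include a surface measurement.

**Steps.**

1. We will plate surface-labeling dishes alongside the ligand and vehicle dishes. Those used for normalization will remain unstimulated, because activation can remove receptor from the surface. Extra stimulated dishes will track movement during treatment.
2. We will calculate R as phosphotyrosine divided by precipitated receptor, subtracting any detectable vehicle value.
3. Intact cells in the labeling dishes will receive membrane-impermeable biotin, followed by quenching, lysis and streptavidin capture.
4. We will calculate S as captured PDGFRβ divided by captured transferrin receptor, and measure total PDGFRβ, T, in the input. We will also probe the captured material for the coreceptor LRP1, whose availability could affect activation.
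5. R, S and T will be expressed relative to the matched wild type. Activation per surface receptor will be R × T/S, which reduces to R/S when totals are equal. It will be calculated for each replicate and then averaged.
6. R, S and the corrected value will appear in one figure. An unchanged R alone will be described only as unchanged net phosphorylation.

**Controls.** Omitting biotin must abolish capture, a cytosolic protein must stay out of the captured fraction, and transferrin receptor must be stable across genotypes. We will restore collagen VI to test reversal of both surface abundance and activation. Reconstituting receptor and coreceptor in heterologous cells, with and without collagen VI, will test the need for tendon-specific factors. Proliferation will be measured separately, because the corrected value need not predict output.

**Limits.** The index assumes that phosphorylation scales with the initial surface pool and does not establish direct regulation. Support comes from a single, different receptor system, so we will measure the direction and size of any shift without presupposing either.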